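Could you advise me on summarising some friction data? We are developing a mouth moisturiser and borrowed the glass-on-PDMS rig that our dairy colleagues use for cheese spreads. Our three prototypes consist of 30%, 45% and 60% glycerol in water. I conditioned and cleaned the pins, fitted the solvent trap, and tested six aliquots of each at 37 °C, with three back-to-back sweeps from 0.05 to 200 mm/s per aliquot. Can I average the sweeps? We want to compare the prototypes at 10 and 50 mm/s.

Yes, go ahead and average them. My answer would be different for your colleagues' spreads, where the contact apparently ruptures the emulsion and becomes coated in fat. Their repeat sweeps can read low by a recipe-specific amount, so they should describe each product by its initial sweeps on fresh material. Glycerol and water mix completely, which leaves you with no dispersed fat to form such a coating.

Here is what I would do.

1. Overlay the traces to catch ordinary problems, such as bubbles or a loss of load.
2. Collapse each aliquot's three sweeps into one curve by taking the mean friction coefficient at every speed.
3. Plot the mean of the six resulting curves for each prototype, with their standard deviation.
4. At 10 and at 50 mm/s, compare the prototypes by one-way analysis of variance, and give Tukey intervals for the differences. Your n is six per prototype, because the repeat sweeps share a loading.

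That will tell you which lubricates best on this rig. You will need users to tell you which feels best.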